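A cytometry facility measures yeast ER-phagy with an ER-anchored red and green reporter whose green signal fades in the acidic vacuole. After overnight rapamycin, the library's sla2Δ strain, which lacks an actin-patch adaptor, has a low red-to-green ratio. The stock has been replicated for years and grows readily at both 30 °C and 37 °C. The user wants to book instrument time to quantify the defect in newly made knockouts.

Growth at 37 °C is unexpected for sla2Δ. Passaging favors suppressors, so library health probably reflects deletion plus compensation. Remaking removes the compensation, so expect overnight death, and check by staining. With dead fraction d, mean signal becomes (1 − d) × live signal + d × dead signal, which extra events cannot correct. Gating leaves unrepresentative survivors.

Keep d small instead. Give an Sla2 degron strain 250 µM auxin for 90 minutes, verify depletion, then add 200 ng/mL rapamycin. Because ER degradation is slow, image an early step, Atg11 colocalization with Atg40, at zero and three hours against vehicle and untagged controls.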